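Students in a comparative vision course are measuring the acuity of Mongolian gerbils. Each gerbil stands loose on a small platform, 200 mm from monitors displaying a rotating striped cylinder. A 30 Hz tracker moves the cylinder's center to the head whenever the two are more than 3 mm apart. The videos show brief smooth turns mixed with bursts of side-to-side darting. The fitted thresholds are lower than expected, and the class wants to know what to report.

A hasty report would blame poor eyesight for low scores that the display itself may have caused.

**Question 1. How could the apparatus produce the darting?**

Each jump of the center suddenly magnifies the stripes on one side, like an object rushing closer. The gerbil may dodge, causing another jump and another dodge, which interrupts following. The 3 mm dead zone removes jitter but lets these large jumps through.

**Question 2. What should the class change, and at what cost?**

They should replace the dead zone with an average of the last 20 head positions, so that the center glides over about 0.7 seconds. Stripe rotation and scored head angles stay unfiltered. Trailing the head by 10 mm alters spatial frequency by up to about 10/200, or 5%, until the animal settles.

**Question 3. How will they know that it is slow enough?**

Only live gerbils can show this, since recordings cannot be startled and the effect is known only informally from mice. The class should log head and center positions, prolong the average until shifts stop provoking bursts, and remeasure every animal at that one setting before reporting acuity.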